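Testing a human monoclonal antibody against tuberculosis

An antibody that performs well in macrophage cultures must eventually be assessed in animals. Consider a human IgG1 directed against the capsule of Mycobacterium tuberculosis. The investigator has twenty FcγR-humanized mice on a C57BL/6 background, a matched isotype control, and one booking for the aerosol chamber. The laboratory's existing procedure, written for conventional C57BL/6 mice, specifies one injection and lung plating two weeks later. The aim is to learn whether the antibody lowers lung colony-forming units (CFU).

Schedule the harvest for about day 21. Despite their shared background, untreated humanized mice can carry fewer lung bacteria than conventional mice at two weeks, with the gap largely closing by four. The reason is unknown, but the practical risk is that a useful antibody looks ineffective against controls that are already low.

To maintain exposure, inject on the day before infection and again ten days after it. A reasonable starting dose is 50 μg intraperitoneally each time, with the isotype control given identically. The mouse response to human IgG generally takes four to five weeks to rise, so it gives little reason to finish sooner.

Estimate the animals needed per group for 80% power as 16 × (SD/difference)², using log10 CFU and the humanized line's own variability. Keep lungs as the primary outcome, because spleens may still yield no colonies, and confirm that control counts stand well above the detection limit.

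Three weeks is a working default based on limited evidence. Where animals are available, check it by comparing untreated mice of both strains at two, three and four weeks.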